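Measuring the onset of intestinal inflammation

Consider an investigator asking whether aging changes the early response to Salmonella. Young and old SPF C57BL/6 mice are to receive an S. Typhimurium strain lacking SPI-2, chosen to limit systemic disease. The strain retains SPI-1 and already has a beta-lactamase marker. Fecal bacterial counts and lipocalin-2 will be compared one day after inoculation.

The preparatory antibiotic can decide whether there is any colitis to compare. Streptomycin is traditional, but the flora it leaves may permit dense colonization with minimal first-day inflammation, even when SPI-1 is functional. For strains with confirmed ampicillin resistance, give all animals 20 mg ampicillin by oral gavage 24 hours before inoculation. Bacterial loads are high either way, while lipocalin-2 can be some hundred times higher. Because this estimate rests on few colonies, verify the regimen locally: young controls should have inflamed ceca and lipocalin-2 substantially above 200 ng/g.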